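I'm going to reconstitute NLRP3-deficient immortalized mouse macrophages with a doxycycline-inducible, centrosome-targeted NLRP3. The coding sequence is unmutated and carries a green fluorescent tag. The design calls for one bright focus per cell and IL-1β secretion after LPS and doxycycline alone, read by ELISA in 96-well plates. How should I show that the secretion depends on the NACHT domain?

Notice that packing the molecules into one spot is doing the work of a stimulus. Whenever activation is imposed that way, a drug that stabilises the inactive conformation may be a poor test of dependence, because the packing may destabilise the very conformation it needs.

The obvious drug here, MCC950, is of that kind, and concentration at the centrosome probably eases NACHT out of its closed form. Expect secretion near vehicle levels across 0.1–10 µM, which would make the domain look dispensable.

Clustered, trigger-free NLRP3 can resist MCC950 while still using NACHT, and neither an intact binding site nor early dosing prevents this. Build your case on several mechanisms instead. Alongside MCC950, titrate oridonin at 0.5–2.5 µM, RRx-001 at 0.1–0.5 µM and CY-09 at 1.5–6 µM. Dose half an hour before LPS and doxycycline, and sample about 11 hours later. Count only doses that leave a NACHT-free, trimerized pyrin domain signalling normally. Finally, disable ATP binding in your fusion with a Walker A mutation. If that silences it and the other drugs suppress the original, you can claim NACHT dependence even with a flat MCC950 curve.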